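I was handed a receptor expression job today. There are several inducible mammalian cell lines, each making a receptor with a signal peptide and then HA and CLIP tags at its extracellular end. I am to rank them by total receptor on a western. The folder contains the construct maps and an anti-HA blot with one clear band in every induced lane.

My first thought is to measure that band, but which form of the receptor is it? With these tags, anti-HA can recognize immature protein while overlooking the more abundant mature, N-glycosylated form, even on a denaturing gel. Inducibility doesn't settle the matter, since both forms are induced. I could end up awarding first place to the line that processes its receptor worst.

So I need an anti-SNAP antiserum that also binds CLIP. I'll run parental, uninduced and induced samples, plus a culture kept in about 6 µM tunicamycin for the whole induction. Among bands missing from the parental lane, the slower one that gives way to a faster one with tunicamycin is mature. I must judge that on the anti-SNAP/CLIP blot, because an antibody can't show me the loss of something it never saw.

Then I'll subtract background and rank by (mature + immature) / loading signal.

I shouldn't assume our HA clone fails, as the evidence is narrow. I'll probe the same lysates with both antibodies and trust anti-HA only if the patterns match.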